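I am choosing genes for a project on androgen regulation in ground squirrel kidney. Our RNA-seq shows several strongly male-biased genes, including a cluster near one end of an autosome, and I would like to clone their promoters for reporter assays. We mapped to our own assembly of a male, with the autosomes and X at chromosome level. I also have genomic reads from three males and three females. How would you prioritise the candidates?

Begin by finding out whether females carry these genes. A male assembly without a Y chromosome can have megabases of Y attached to an autosome or the X. Genes there would top a fold-change ranking with no hormonal regulation at all, and RNA cannot distinguish an absent gene from a silent one.

1. Express each squirrel's genomic depth relative to its autosomal average. Do not filter out positions lacking female reads.
2. Plot the female:male ratio in windows across the genome, looking closely at your cluster. An average for that autosome could appear normal.
3. Regard ratios under about 0.3 as possible Y, provided every male has coverage and every female has little. Find Sry by homology to see how known Y behaves, even if kidney does not express it.
4. Test those regions for male-specific PCR products from genomic DNA. Include your finalists whatever their ratios, because the threshold can overlook a quarter or more of Y fragments.
5. Set confirmed Y genes aside and rerun the expression comparison.

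Then clone promoters from genes that remain male-biased despite equal DNA dosage in the two sexes.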